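Dear student,

A dim glow can linger when human cells are stained for a sugar they should no longer make. Their gene for COSMC, which helps fold the necessary enzyme, is gone, but a similar protein probably does a little of its job.

Mouse blood stem cells can also defy a blockade. Drugs that lower interferon signalling hinder their multiplication in one medium but not in another, where inflammatory molecules possibly compensate, unless albumin is soaking up the drugs. Both suggest that an understudy can disguise an absence.

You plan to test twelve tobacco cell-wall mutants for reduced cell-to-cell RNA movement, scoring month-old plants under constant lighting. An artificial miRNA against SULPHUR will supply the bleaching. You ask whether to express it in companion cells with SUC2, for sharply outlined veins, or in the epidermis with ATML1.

With SUC2, bleaching is your lingering glow, and the likely understudy is phloem delivery by way of primary plasmodesmata. It probably conceals defects in secondary plasmodesmata in Arabidopsis. I suspect it could make your mutants look healthy too, though only comparing both reporters in them would tell.

Since you cannot delete the phloem like a backup gene, take ATML1, verifying its epidermal expression in tobacco. The RNA must then negotiate secondary plasmodesmata before anything visibly bleaches. Watch for blades that regain some green, ideally while the epidermis stays silenced. Keep mutants with reduced miRNA until you have measured their mesophyll/epidermis miRNA ratios, and follow up any below the parent's.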